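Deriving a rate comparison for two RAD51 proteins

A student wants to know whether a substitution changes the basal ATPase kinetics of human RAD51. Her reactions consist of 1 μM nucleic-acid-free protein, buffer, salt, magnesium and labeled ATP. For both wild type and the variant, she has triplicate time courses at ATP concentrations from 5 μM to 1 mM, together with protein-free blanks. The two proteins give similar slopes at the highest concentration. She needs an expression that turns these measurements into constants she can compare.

A hasty verdict of "identical" would mistake agreement at high ATP for agreement at every concentration. The origin of the rates shows why.

Treat each protomer as one site that binds ATP with rate constant k1, releases it with k−1 and turns it over with kcat. If [ES] is the concentration of occupied sites and [E] is the total, the steady state requires:

k1([E] − [ES])[ATP] = (k−1 + kcat)[ES]

Define Km = (k−1 + kcat)/k1 and solve for [ES]. Since v = kcat[ES], it follows that:

v = kcat[E][ATP]/(Km + [ATP])

At high ATP, this approaches kcat[E], and any difference in Km disappears.

When ssDNA stimulates the reaction, the apparent kcat also depends on the DNA-to-protein ratio. Wild-type activity peaks around three nucleotides per protomer and then declines, so surplus DNA can conceal a slower variant. Such comparisons require a DNA titration for each protein. Her reactions contain no DNA, however, and her question concerns basal activity. That decline cannot occur, and the ordinary analysis applies.

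1. Subtract the matching blank from each time course, which matters because basal hydrolysis is slow.

2. Take the initial slope in μM per minute, using the linear portion before about a tenth of the ATP is consumed.

3. Fit the equation to each replicate series by nonlinear regression, setting [E] to 1 μM.

4. Check that the residuals show no trend and that the rates approach saturation. Km should also lie well above [E], so that total ATP approximates free ATP.

5. Report kcat, Km and kcat/Km, with confidence intervals for the variant-to-wild-type ratios.

If those ratios are close to one and their intervals are narrow, she can conclude that the substitution has little effect on basal ATPase kinetics. The measurements she already has are the right ones for that question.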